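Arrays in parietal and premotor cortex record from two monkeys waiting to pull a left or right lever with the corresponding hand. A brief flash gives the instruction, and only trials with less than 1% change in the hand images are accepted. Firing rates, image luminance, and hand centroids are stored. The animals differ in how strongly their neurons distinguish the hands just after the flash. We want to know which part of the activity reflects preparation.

Write a neuron's rate under instruction c, in a simple linear approximation, as r(c,t) = p(c,t) + b·m(c,t) + noise. Here p is cue and planning activity, m is movement, and b captures motor commands and feedback. Subtracting the condition averages gives Δr = Δp + b·Δm.

Reading Δr as Δp assumes that the last term vanishes. Acceptance only bounds m. It does not make Δm zero, and b may be large. A brief, instruction-specific twitch can therefore create brief tuning.

If Δm is nonzero, motion carries information about c, which gives us the main test.

1. Reference each hand's traces before the flash, so early twitches are not subtracted away.
2. Predict c from accepted trials' cue and delay motion by cross-validated linear discriminant analysis, against shuffled labels. Since Δm depends on individual habits, treat each monkey separately.
3. Decode any other instructions, and compare each hand's timing with Δr.
4. Look for the tuning where motion is uninformative, and base planning claims there. Elsewhere, call it possibly movement-related. Isometric contraction remains open without electromyography.

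If only one animal twitches, that term should be missing from the structure they share, which suggests a filter.

5. For each area, fit demixed principal component analysis to each monkey and to the pooled neurons, cross-validating the regularization and extracting about 30 components.
6. Concatenate each component's time courses across conditions. Retain pooled components with an absolute correlation of at least 0.6 with some component in every animal, and try nearby cutoffs.
7. Reconstruct each monkey's activity as FDX, where X holds its centered rates and D and F are the retained decoder and encoder weights for its neurons. Reassess tuning.
8. Report the discarded components, their variance, and which monkey drove them.

The filter keeps shared artifacts and removes real individual differences, so the resulting agreement is partly imposed. With two animals, the movement explanation remains a tentative correlation.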